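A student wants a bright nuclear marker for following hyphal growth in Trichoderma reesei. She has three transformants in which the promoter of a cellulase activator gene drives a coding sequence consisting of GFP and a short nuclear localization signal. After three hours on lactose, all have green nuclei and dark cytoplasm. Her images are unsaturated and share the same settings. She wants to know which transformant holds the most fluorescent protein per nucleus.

**When can green nuclei misrepresent a protein's abundance?**

They can mislead when GFP is fused to a factor that gets degraded. The GFP may survive in the nucleus, so measuring the factor requires a time-matched Western blot.

**Does that apply to these transformants?**

No. The activator gene supplies only the promoter. There is no attached factor to lose, and fluorescent GFP is itself the quantity she wants.

**How should she choose?**

She should subtract background, compare integrated nuclear intensities across replicate cultures, and keep the brightest transformant that grows normally.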